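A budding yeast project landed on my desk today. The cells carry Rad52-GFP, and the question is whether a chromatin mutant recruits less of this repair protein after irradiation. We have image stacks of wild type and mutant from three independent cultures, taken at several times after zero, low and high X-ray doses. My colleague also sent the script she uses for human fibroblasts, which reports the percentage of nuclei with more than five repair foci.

What does a responding yeast nucleus look like? Yeast commonly collects several breaks into one or two repair centres. Her cutoff would therefore reject real responders. Average focus number won't settle it either, since a centre holding less Rad52 is still a single centre, even though irradiation raises the count.

If the wild-type controls show that pattern, I need to measure how much gathers there. I'll segment foci without excluding large ones and total their area in each cell. Then I'll divide mean focus intensity by the mean of that cell's unrecruited pool, to help allow for expression differences. For a cytoplasmic protein that pool would be the remaining cytoplasm, but here it is the remaining nucleoplasm. Nuclei without foci contribute zero area, have no ratio, and get reported as a percentage.

I'm borrowing this reasoning from limited evidence on parkin, so I'll check that the low dose gives intermediate values in wild type before unblinding the mutant. Comparing the time points should then help distinguish weaker recruitment from later recruitment.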